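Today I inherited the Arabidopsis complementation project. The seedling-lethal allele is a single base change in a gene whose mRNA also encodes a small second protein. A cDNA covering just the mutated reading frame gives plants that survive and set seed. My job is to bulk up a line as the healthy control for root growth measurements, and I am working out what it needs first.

Setting seed does not tell me that these plants are healthy. The base change could also reduce the second protein, leaving a slow-rooting control that masks defects elsewhere. I will build the control with both coding sequences intact in their native arrangement. Since I am extrapolating from one fly allele, I will blot the second protein in replicate wild-type, young mutant and both rescued lines, normalizing to loading and then to wild type. I will also compare roots with matched wild type, counting the stunted seedlings too.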